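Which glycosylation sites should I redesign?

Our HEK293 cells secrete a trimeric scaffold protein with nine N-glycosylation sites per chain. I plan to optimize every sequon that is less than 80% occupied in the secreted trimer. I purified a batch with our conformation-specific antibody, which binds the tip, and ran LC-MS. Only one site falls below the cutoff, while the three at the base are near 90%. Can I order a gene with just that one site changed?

A conformation-specific antibody captures a subpopulation, whose occupancy can exceed that of all secreted trimer by 20 percentage points or more, even far from the epitope. Your base sites could therefore miss the cutoff. Before ordering, purify a tagged version by tag capture, isolate trimers by size exclusion, and choose sites from that material's occupancies, calculated as glycosylated signal over glycosylated plus unglycosylated signal. Evidence for this bias is narrow, so don't subtract a fixed amount. Check your protein by splitting at least two independent harvests between both purifications.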